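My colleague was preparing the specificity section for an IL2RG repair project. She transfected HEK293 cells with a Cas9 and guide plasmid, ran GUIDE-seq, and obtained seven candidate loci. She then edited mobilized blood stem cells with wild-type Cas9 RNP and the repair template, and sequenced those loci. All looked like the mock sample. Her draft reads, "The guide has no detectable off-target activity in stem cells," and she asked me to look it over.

That sentence would clear the whole genome on the strength of seven loci that may not be the vulnerable ones. It assumes that anything RNP cuts in stem cells would have surfaced under prolonged plasmid expression. However, uncommon breaks can go untagged, and the ranking of sites can change, perhaps through differences in chromatin, repair or delivery. A locus she never amplified could be edited well within her assay's range. For now, she can write only that these seven lacked detectable indels and that others may be edited.

I recommended the following work, of which the first three steps matter most.

1. Run COSMID or a similar genome-wide search, starting with up to three mismatches in the 19 PAM-proximal bases.
2. Merge the output with her seven loci. Dozens of candidates are normal, and none should be dropped for being negative in HEK293.
3. Deep-sequence every candidate in stem cells edited with the clinical nuclease, dose and delivery. Use donor-matched mock samples to establish background locus by locus, since real signals may be below one percent.
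4. Repeat borderline findings in independent donors, including patients if available.
5. If editing is confirmed, try high-fidelity Cas9 and resequence the affected loci. Check that on-target indels, template integration and viability hold up. A shortened guide may not help at every site.
6. Report how candidates were chosen, how many were tested with each nuclease, and the detection limit.

I also told her that the evidence behind this advice is narrow. It establishes that misses happen, without showing their frequency or that prediction is generally better, and her expanded panel is how to check this guide. The revised section should acknowledge that the panel is still incomplete, that short amplicons overlook large deletions and rearrangements, and that an indel does not by itself demonstrate harm.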